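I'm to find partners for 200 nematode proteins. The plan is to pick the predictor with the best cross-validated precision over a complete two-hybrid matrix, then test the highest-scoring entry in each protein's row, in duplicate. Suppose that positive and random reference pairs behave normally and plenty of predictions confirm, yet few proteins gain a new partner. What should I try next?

Most people would suspect an insensitive assay, but normal references and plentiful confirmations would rule that out as the explanation.

What bothers me is choosing by a number that counts successes I don't want. If a score responds to some side property, selection on it favours that property. Food scientists risk this when they judge a gel's protein network by hardness, which probably also reflects trapped air.

Each of my rows contains the protein itself. Self-pairs are much likelier to be positive in human maps, and I suspect that worms are similar. I may have picked a homodimer specialist and passed over a better partner finder.

So I'd first compare base rates on and off the diagonal, and count self-pairs among each model's top predictions and my confirmations. Then I'd repeat model selection with the diagonal and training pairs masked and self-interactions removed from the held-out positives, scoring homodimers separately. Finally, I'd exclude each protein from its own row and test the new winner's choices.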